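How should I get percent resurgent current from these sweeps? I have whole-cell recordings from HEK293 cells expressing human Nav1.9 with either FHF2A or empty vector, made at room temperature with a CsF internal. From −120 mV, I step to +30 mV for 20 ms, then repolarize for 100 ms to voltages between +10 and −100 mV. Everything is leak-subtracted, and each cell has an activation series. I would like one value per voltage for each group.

Best answer: People usually take the largest inward current after the tail, but in Nav1.9 that can give even your empty-vector cells apparent resurgence. This channel produces a current that builds over tens of milliseconds, persists, and needs no FHF. Judging by its voltage dependence, it is probably window current. The resurgent current that FHF2A adds peaks about 2 ms after repolarization and quickly fades.

Overlay normalized traces from your two groups and find the early hump that vector cells lack. Put one cursor where vector tails have mostly decayed and another before the slow rise, then keep them fixed. A start at 4 ms is workable but costs about a fifth of the peak at −70 mV, so go earlier if you can.

Report 100 × (largest inward current between the cursors)/(peak transient current near −30 mV). Do not zero the trace on the end of the step, because you would remove current that developed after your peak.

To check, repolarize for 1 s. The hump should vanish while the slow current remains, and you can report that plateau separately.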